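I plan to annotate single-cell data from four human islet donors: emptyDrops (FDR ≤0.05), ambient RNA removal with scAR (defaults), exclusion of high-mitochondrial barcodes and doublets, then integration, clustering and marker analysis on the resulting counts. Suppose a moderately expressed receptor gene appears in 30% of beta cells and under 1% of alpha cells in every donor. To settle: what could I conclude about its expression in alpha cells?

The figure under 1% describes scAR's output, so it matters what scAR does to weak expression. It was developed largely around CRISPR guides and antibody tags, where true signal usually stands well above background. A receptor weakly expressed in alpha cells lacks that separation, because broken beta cells put the same transcript into the ambient pool. By default, scAR also reconstructs counts from a fitted model, so it can push a gene towards zero across a whole cell type, and do so in every donor.

As a rough estimate, 30% detection means 0.35 UMIs per beta cell. With 10% contamination, half of it from beta cells, about 2% of alpha cells would be positive from background alone. Real expression at a tenth of the beta level would add only about 3%, which the model could plausibly assign to background. Erasing expression near the beta level is much less likely.

You could conclude that the receptor is probably beta-enriched, but not that alpha cells lack it or that the difference is thirtyfold. Compare uncorrected alpha counts in each donor with the background predicted from empty droplets, scaled by INS contamination. A consistent excess would support low expression. If absence matters, test it by single-molecule FISH with glucagon co-staining.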